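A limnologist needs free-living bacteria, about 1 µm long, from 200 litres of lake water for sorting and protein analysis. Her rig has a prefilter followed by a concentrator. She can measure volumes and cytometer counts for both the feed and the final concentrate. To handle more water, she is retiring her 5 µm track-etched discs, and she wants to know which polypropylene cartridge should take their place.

Cell number is concentration times volume. Recovery, R, is cells out divided by cells in, and equals P × K, the fractions surviving prefiltration and concentration. With K unchanged, R(cartridge)/R(disc) = P(cartridge)/P(disc).

Ratings cannot predict P, because fibrous media intercept cells far below their rated size. Even pleated 20 µm material may take about a third. She should therefore begin with 35 µm pleated polypropylene, measure both recoveries in replicate at working flow, and move coarser until the ratio approaches one. That starting rating rests on limited cyanobacterial evidence, so she should verify it with full volumes of lake water.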